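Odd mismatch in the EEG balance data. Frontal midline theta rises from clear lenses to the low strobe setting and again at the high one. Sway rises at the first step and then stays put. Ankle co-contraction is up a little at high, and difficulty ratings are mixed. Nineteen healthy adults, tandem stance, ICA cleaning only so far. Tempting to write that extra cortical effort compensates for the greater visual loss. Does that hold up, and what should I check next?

Not yet. Compensation assumes that the high setting disrupts balance more, and it may not. Higher settings usually block more vision but also flicker more slowly, and healthy adults' sway can plateau by about 50% occlusion in single-leg stance. Tandem stance may behave similarly, leaving nothing extra to compensate for. Alternatively, ankle stiffening may be holding sway steady, or the theta may come from the strobe itself.

I'll check the strobe first, since ICA won't reliably remove flicker responses and changing the setting could move a fundamental or harmonic into 4 to 8 Hz. That means measuring frequency and occluded fraction with a photodiode and inspecting individual spectra. Narrow peaks at those frequencies, especially occipitally, would suggest a visual response. I'll recompute theta without those bins, separate it from the aperiodic background, and check blinks and residual muscle activity.

The most useful new recording is a seated control at the same settings. A similar rise there would undercut a balance explanation, while a larger rise in standing would support one. Running the glasses with the lenses covered would expose electrical pickup. Attributing the rise to visual loss would also require varying occlusion at a fixed frequency.

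Next I'll put a confidence interval on the sway difference, count excluded steps, and see whether people with larger theta increases show smaller sway increases, allowing for co-contraction. With nineteen people, that is exploratory, and the mixed ratings add little.

If theta survives, I'll write: "Frontal midline theta increased at the slower, more occluded setting without a detectable further increase in sway, which may reflect greater control demands or the change in flicker rate."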